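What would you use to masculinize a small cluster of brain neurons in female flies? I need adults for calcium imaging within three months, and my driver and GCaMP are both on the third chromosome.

I'd use UAS-tra RNAi inserted on the second chromosome, which leaves your third alone. Knocking down transformer switches both fru and dsx to male splicing in the targeted cells. Order a UAS-tra2 RNAi line as a backup, and check the insertion sites, since many RNAi lines are on the third.

1. If your driver and GCaMP are already recombined, cross that stock to the RNAi line and image the daughters. You can have aged adults about three weeks after crossing.
2. If they are separate, use a double balancer to build a stock with the RNAi on the second and GCaMP on the third, then cross it to the driver. This needs no recombination and takes about eight weeks, so start balancing GCaMP while the order ships.
3. Rear at 25°C. If knockdown is weak, try 27 to 29°C, or add UAS-Dicer-2 for a long hairpin.
4. Cross the RNAi directly to the driver with a reporter as early as you can, and stain for FruM, or DsxM if the cells express only dsx. Compare cell numbers and projections with those of males.
5. Image at four to seven days old, alongside males and females carrying a control hairpin at the same site, so that UAS dosage matches. Around eight to ten flies per group is a reasonable start.

The main risk is driver timing. Most anatomical sex differences are established in larvae and pupae, so a late driver may switch on FruM without changing the wiring, and it cannot restore cells that have already died in females. Check expression now in wandering larvae and at about 24 and 48 hours of pupal development.

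If RNAi is too weak and the difference depends on fru, UAS-FruM is an alternative, though it overexpresses a single isoform and leaves dsx female. If the driver starts too late, the fruM or fruΔtra alleles act at the right time, but they affect all fru neurons and also lie on the third, so they best suit an already recombined driver and GCaMP. Over a wild-type allele, fruM may masculinize your cluster only partly, so check counts against males. If they fall short, try it over the fru4-40 deficiency, though the extra recombination would be tight in three months.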